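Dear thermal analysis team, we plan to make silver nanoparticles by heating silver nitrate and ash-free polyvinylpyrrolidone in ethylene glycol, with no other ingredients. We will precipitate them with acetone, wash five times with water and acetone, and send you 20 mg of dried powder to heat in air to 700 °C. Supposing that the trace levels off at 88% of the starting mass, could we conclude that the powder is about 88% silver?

Thanks for including the recipe. You would be attributing everything left in the pan to one element, which overstates it whenever another heat-stable material comes through the workup. Acetone-precipitated silver can have exactly that trouble when the reductant is sodium borohydride. The resulting sodium borate drops out with the particles and stays through the run, making the plateau only an upper limit.

That requires a source of the salt, though, and your reductant is the glycol itself. Nothing in your mixture supplies boron or sodium. The solvents evaporate, nitrate decomposes and the polymer burns away in air, leaving metallic silver. So yes, a level trace at 88% would mean about 88% silver. Send the powder and we'll use our standard programme.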